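Pharmacologists put lidocaine on isolated mouse nerves to test two ion channels, whose opening releases a measurable peptide. At 10 millimolar, nerves without the channels fail to respond. At 30, they release peptide by another mechanism, partly using stored calcium, and the channels appear unnecessary.

Now consider a leaf whose veins make an RNA that bleaches nearby cells. The pale halo is supposed to report movement from cell to cell. But mutants with impaired movement can keep their halos, probably because the RNA also travels in sap and through channels that the mutation largely spares.

Both measurements tell you that something arrived, and neither tells you how. Let's take that to a bacterium.

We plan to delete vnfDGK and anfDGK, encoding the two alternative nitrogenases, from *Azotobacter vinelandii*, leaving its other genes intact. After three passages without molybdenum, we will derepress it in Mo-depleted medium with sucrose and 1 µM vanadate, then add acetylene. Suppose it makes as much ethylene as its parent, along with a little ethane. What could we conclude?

Again we have closed one road and counted arrivals, and traffic on another road can keep that count up. The deleted enzymes are our ion channels, and the gases are our halo. The other road is NifDK, normally the molybdenum enzyme. Overlook it, and you will decide either that the alternative enzymes never mattered or that the deletions failed.

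Here is what analogy couldn't tell you. This mutant accumulates abundant NifDK and can reach parental rates with the same ethane fraction, about 0.6%. Plausibly NifDK takes up the vanadium cofactor, though that remains an inference. So ethane doesn't establish that alternative nitrogenase proteins are working. Confirm the deletions by PCR, blot for NifDK, VnfK and VnfG, and assay a ΔnifDK strain alongside. Before claiming cofactor substitution, run a vanadium-free control and analyse purified NifDK.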